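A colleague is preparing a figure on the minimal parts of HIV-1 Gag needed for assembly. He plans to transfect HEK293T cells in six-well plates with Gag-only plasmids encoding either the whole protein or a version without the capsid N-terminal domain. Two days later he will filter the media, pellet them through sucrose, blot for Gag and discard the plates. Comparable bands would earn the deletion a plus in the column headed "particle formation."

The plates should be kept, because the cells hold the evidence this figure needs. In HEK293T cells, this deletion releases plenty of pelletable Gag while forming large, dense patches at the membrane, with no recognizable particles in sections. The planned scoring would award a plus to a mutant with severely abnormal assembly. More blots would only repeat the error, since they measure sedimentable protein regardless of its shape.

I recommend these changes.

1. Add empty-vector wells to show how the membranes look without Gag.
2. Collect and process the media at 48 hours as planned, reserving some of each pellet in detergent-free buffer.
3. Immediately fix the corresponding cells in 2.5% glutaraldehyde. Embed them, cut 60–80 nm sections and inspect them by transmission electron microscopy at 50,000×.
4. Read the whole-protein control first. It should contain spheres of about 100 nm, and without them the experiment must be run again.
5. Read the deletion's images beside its blot. A band with spherical buds and free particles earns the plus. A band with nothing but patches is recorded as pelletable Gag released with abnormal assembly.
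6. If the legend is to say that no particles are released, first image the reserved mutant and control pellets, since cell sections do not cover what is in the medium.

The legend should not name a carrier for the pelleted protein. Shedding on scraps of membrane is only a conjecture, and these comparisons cannot confirm it. Even irregular Gag-lined vesicles in the pellet could have come from either budding or resealed fragments. The legend should also specify Gag expressed alone in HEK293T cells, as other expression contexts may differ.

I would approve the plan with separate columns for release and morphology, and with every plus for particle formation supported by images.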